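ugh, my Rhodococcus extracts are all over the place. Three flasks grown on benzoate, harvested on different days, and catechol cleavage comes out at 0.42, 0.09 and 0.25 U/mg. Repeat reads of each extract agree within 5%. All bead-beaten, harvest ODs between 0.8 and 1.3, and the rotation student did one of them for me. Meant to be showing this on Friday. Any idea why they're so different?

My best bet is that the cultures were differently induced at harvest. Your repeat reads agree, so I'd look upstream of the assay, in this order:

- The denser flasks may have run out of benzoate, after which activity can fall. Suspect this if the 0.09 came from OD 1.3, and harvest at one OD with benzoate still present.
- Bead-beating may have overheated an extract or broken the cells poorly. Normal protein yield with low activity fits heat damage, while low yield suggests poor lysis. Use identical 30 second bursts with a minute or two on ice between them.
- Extracts may have waited different times or been frozen, so assay them fresh.

Today, line up activity against OD, protein yield and storage, and compare steps with the student. Also redo all three protein assays against one standard curve, since an error there goes straight into U/mg.

For Friday, grow three flasks from one starter, harvest at OD 0.8, and process them together. Benzoate absorbs near 225 nm, so scanning diluted supernatant will show roughly how much remains. If time runs out, show the three individual values as preliminary evidence of activity, labelled with harvest OD.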